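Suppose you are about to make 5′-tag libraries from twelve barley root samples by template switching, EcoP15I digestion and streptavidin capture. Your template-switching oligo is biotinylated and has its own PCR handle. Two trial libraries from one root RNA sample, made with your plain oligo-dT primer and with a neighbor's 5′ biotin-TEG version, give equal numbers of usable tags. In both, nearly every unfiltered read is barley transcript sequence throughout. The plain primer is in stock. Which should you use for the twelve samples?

The two trial libraries came from the same RNA and are equally clean, and that detail settles the choice.

**1. When does the oligo-dT primer need a modification?**

In template-switching 5′-tag libraries, an unmodified oligo-dT primer can be expected to give byproducts containing its own sequence, and 5′ biotin-TEG on the primer suppresses them. Someone starting without pilot data should therefore order that modification on both oligos. Someone with an existing design should adopt it if primer reads are common and the change reduces them without costing usable tags.

**2. What do the barley libraries show?**

The reads are unfiltered, so no software has hidden any primer-derived products. Nearly all are transcript sequence even with the plain primer, which leaves very little to suppress. The modified primer also brings no gain in usable tags. This reading holds whatever causes the byproducts in preparations that have them.

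**3. How should you proceed?**

The comparison that matters is already in hand. Make all twelve libraries with the plain primer in stock, following your usual protocol.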